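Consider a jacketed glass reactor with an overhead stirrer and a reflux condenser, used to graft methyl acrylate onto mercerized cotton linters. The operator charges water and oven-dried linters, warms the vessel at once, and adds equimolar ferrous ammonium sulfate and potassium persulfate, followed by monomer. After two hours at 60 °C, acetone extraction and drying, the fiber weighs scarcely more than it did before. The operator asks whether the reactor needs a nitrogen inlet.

Reswell the fiber before altering the reactor. Stir the linters slowly in the reaction water for 24 hours at room temperature, then graft in that same water. Drying probably closes the pores and hides reactive sites, even after mercerization, so soaking can turn a negligible weight gain into a large one. Nitrogen cannot reopen pores, and with this initiator under a condenser, air appears acceptable. Keep the iron equimolar. Because the evidence covers little variety in fiber, compare replicate soaked and unsoaked charges by their weight gain after extraction.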